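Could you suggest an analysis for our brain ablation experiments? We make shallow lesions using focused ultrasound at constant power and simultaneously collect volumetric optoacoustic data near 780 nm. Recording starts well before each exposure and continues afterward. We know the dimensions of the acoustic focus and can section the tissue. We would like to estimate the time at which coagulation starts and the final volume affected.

Base your analysis on where the heating curve is interrupted. Warming strengthens the signal through the Grüneisen parameter, but coagulation adds scattering that probably shades the core. The focal signal can therefore peak early and decline with the ultrasound still on. Searching for the highest value or a steepening rise can miss the most damaged tissue.

1. Take each voxel's median B over about 10 s of baseline, and convert its signal S to (S − B)/B.
2. Remove voxels that decline as soon as heating begins, since these are probably limited-view artifacts. Retain those that climb before declining.
3. Average within concentric shells using r = √(x² + y² + (z/h)²), measured from the focus. Here z follows the beam, and h is axial divided by lateral focal width. Try a thickness of 0.25–0.5 mm, going as thin as noise and resolution permit.
4. Read the probable onset from the innermost shell's downward turn.
5. Fit A(1 − exp(−t/τ)) to each shell during sonication only, because cooling also produces a decline. Call a shell lesioned if it rises above noise, its rise is interrupted, and it fits poorly, initially meaning R² < 0.95.
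6. If physiological motion disrupts the traces, use a minimum time derivative below −5% per second instead. This rule is only thinly supported.
7. Evaluate V = (4/3)πhr³ at the inner and outer radii of the outermost lesioned shell, and report that range.

Experience elsewhere is mixed, so confirm the pattern and calibrate both thresholds with your own sections. Unsonicated regions should remain flat. Expect coarse estimates that may fall a shell short, and remember that the onset timing lacks independent verification. Nearby vessels can distort the ellipsoid, and light restricts you to depths of 1–2 cm. If you change tissue or wavelength, first establish which way coagulation moves the signal.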